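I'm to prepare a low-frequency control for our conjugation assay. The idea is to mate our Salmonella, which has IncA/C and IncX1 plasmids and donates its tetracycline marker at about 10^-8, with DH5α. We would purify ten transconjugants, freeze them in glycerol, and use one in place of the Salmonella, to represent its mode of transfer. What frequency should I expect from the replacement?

This assumes that something which has passed a severe selection still behaves like its source. Yet the rare molecule that gets through may do so because it has changed, and it keeps that change. Which altered form is caught can also vary with the host.

My transconjugant might carry the marker fused or transposed into conjugative IncX1, and transfer it up to a millionfold more often, or more. It might instead lack a necessary helper and give nothing. I can't assume 10^-8, and ten matching isolates wouldn't prove that they represent the donor.

The recipient can dictate which product I end up with, even among recA⁻ strains. That finding is unexplained and doesn't hold in every lab, so I'll check it here. I'll cross four donor cultures with counterselectable DH5α, HB101 and a non-K-12 laboratory strain, type 20–30 colonies from each for marker and replicons, and compare digests with the donor's. Each distinct product will then be transformed into one plasmid-free host and re-mated with a common recipient and its original one. Any whose frequency soars probably needed a rare rearrangement only once, and I'll reject it as a low-frequency control.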